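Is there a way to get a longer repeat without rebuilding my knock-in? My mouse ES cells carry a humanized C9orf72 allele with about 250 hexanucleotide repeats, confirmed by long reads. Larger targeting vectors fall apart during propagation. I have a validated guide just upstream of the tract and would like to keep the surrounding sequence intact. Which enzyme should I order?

Order the D10A nickase, the usual choice for sparing flanks. Nicking can fail at triplet repeats such as FXN and TCF4, where wild-type Cas9 is the better starting point. Your repeat is C9orf72, however, where nicks do produce expansions and favor them over contractions, while double-strand breaks often cause contractions and deletions. Electroporate the nickase with your guide, pick colonies, and screen across the repeat beside parental DNA. Confirm length and flanks by sequencing. Experience differs among labs, so check your first plate before committing to a larger screen.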